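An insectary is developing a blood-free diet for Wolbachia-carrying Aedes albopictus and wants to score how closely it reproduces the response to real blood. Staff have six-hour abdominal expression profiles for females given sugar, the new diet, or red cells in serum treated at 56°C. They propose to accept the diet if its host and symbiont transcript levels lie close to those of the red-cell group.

Write a transcript's mean log abundance on sugar as S. A heated meal adds a response B, giving H = S + B. Unheated serum retains components that act in the midgut for hours, adding a further term L, so U = S + B + L.

For a diet with level D, the desired error is D − U. The proposed score measures D − H, which equals (D − U) + L. A perfect match to H therefore misses unheated blood by L, and no replication removes this bias. L can be twofold or more on the original scale for hundreds of genes, and can account for the whole early Wolbachia rise. Evidence is narrow, so measure it locally.

Split each donor's serum, heat half at 56°C for 30 minutes, and mix each portion 1:1 with identical washed cells. Feed all four diets in parallel, collecting at least four pools of five abdomens each at six hours. Sequence after ribosomal RNA depletion. Estimate U − S, U − H and H − S with confidence intervals, then score the diet by D − U.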